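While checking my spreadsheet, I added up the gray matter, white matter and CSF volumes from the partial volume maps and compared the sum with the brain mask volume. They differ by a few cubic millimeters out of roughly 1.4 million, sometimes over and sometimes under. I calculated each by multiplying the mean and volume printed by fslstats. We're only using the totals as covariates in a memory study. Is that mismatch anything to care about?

No, that's just rounding. The partial volume fractions are stored with finite precision, and fslstats rounds the numbers it prints, so multiplying a mean by a large volume leaves a small error in either direction. A few cubic millimeters in 1.4 million is a few parts per million, far below the variation you'd get from scanning the same person twice. Your three tissue volumes account for the whole mask as they should, and you can use the totals as covariates as they are.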